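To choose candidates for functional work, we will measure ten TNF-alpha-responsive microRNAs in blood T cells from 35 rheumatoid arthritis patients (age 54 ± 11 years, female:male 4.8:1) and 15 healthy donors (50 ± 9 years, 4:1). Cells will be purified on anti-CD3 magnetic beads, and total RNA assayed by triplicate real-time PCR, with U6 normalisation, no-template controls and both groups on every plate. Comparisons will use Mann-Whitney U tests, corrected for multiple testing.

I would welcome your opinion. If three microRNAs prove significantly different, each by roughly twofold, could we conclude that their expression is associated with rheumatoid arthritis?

Consider what one of your T cells goes through. It arrives carrying its donor's history, including age and sex, either of which can influence microRNAs. But your groups are about 83% and 80% female and only four years apart, with widely overlapping ages. For age to explain your result, expression would have to double or halve about every four years, which is implausible. The sex imbalance is smaller still.

The cell then waits in a tube, is washed, and meets beads that bind CD3, which can start receptor signalling within minutes. Most mature microRNAs, however, change over hours to days. With prompt, cold separation and lysis, handled alike in both groups, the cell should still hold essentially the profile it had in circulation, so the beads are unlikely to create a twofold difference.

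So yes, if three microRNAs differ roughly twofold after correction, you can conclude that their expression in blood T cells is associated with rheumatoid arthritis in this cohort, and they are reasonable candidates. Whether they contribute to the disease or follow from inflammation or treatment is a question for your next experiments.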